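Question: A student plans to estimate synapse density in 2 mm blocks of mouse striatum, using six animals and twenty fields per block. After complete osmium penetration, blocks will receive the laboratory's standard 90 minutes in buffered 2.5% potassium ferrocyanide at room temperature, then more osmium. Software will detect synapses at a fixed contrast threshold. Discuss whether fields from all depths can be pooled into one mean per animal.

Model answer: Pooling assumes equal detectability, yet these fields sit at different depths in an immersed specimen. Reagents reach buried regions late, so one bath time produces a range of actual exposures. Averaging more fields cannot remove the resulting bias.

Here, a ferrocyanide time suited to 1 mm samples may leave the core with weak contrast. The software would miss central synapses and underestimate density in every animal.

Pooling requires settling that duration first. Longer is not automatically better, since ferrocyanide can remove osmium from the outside inward and eventually disintegrate tissue. Laboratories report different safe limits, though 17–22 hours followed by osmium can give uniform staining at this size.

The student should follow every step of a protocol validated for such blocks, or test 90 minutes against 6, 12, 18 and 24 hours with later treatment unchanged. In electron micrographs, pale edges suggest excess and indistinct cores suggest too little. The shortest bath giving reliable detection at both locations should be used for all six animals before fields are pooled.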